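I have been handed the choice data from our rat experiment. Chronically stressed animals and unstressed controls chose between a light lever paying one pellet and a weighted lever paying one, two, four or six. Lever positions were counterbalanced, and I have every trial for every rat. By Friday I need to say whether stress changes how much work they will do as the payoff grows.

Most people would start with one mixed model, but normal random effects may poorly represent rats that always press the weighted lever. In humans, always-hard responders can be about three times as common among patients, inflating low-reward effort and concealing the others' high-reward deficit. That evidence is mixed and may not transfer, so I'll plot each rat's choices by payoff. Then I'll count always-hard rats per group and report the same model with and without them, naming the primary analysis beforehand. Exclusion selects on the outcome, so the reduced fit describes only flexible rats.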